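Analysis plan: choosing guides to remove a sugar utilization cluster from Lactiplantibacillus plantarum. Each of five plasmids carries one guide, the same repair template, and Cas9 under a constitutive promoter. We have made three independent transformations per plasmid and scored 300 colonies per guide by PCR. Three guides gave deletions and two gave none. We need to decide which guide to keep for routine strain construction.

These counts arise when Cas9 cuts the chromosome and some cells survive by repairing it from the template. With toxic, inducible Cas9, a dose chosen to permit growth can leave weaker guides looking inactive, so they deserve a brief, much stronger induction before rejection. Our promoter is constitutive, so no inducer dose was held down and there is none to raise.

We will therefore rank guides by confirmed deletion frequency, check agreement between transformations, and keep the best. Each zero will be reported as below about 1%, using the 95% bound of 3/n for n colonies.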